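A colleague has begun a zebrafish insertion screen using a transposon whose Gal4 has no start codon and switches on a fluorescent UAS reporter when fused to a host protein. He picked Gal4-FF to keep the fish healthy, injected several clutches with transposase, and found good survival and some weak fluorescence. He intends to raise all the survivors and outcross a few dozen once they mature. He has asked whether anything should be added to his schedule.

He should build a Gal4-VP16 version and compare it with his vector in injected embryos before raising any founders. In a trap without a start codon, Gal4-FF can produce no lines at all from a screen of this size. The likely reason is that a weak activator, made at endogenous levels and attached to another protein, stays below the detection threshold. Good survival says nothing about that risk. Meanwhile, the toxicity he wants to avoid comes from overexpressed Gal4-VP16 and has not been evident with trap fusions. The evidence comes from a single backbone, which is another reason to look for himself.

The revised schedule should run as follows.

1. Inject about 25 pg of each plasmid, both alone and with 25 pg of transposase mRNA.
2. Photograph all groups at three days without changing the settings. Plasmid alone should give dark embryos. With transposase, nearly all should contain fluorescent cells, and 20–30% should be bright or broadly labeled.
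3. Go forward with Gal4-VP16 unless Gal4-FF matches it. Dimness calls for redesign, and he should not assume that more fish will make up for it.
4. Raise only the brightest 20–30%. With Gal4-VP16, allow about seven screened founders per line, and revise that figure as crosses come in.
5. Mate founders directly to a UAS tester of another color. Gene traps light both reporters. Enhancer traps, which can approach half of the candidates or more, light only the vector's own.
6. Locate each insertion by inverse PCR or 5′ RACE, and verify an in-frame fusion that is inherited with the fluorescence.
7. Quantify wild-type transcript in homozygotes before calling any allele a null.
8. Cross fading lines to the tester again, because Gal4 may still work after the built-in reporter is silenced.

Even then, he should expect to miss proteins with signal peptides. The comparison takes days once the plasmid is built, whereas empty crosses would reveal the problem only after months.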